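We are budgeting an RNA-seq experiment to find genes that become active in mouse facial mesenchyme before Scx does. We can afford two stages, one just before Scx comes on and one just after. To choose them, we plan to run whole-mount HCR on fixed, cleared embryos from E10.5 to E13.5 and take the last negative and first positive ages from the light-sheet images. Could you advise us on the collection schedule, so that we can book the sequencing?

Your schedule depends on the "before" sample really preceding Scx. Whole mounts will point you to E11.5 and E12.5, because the jaw is blank at the first age and positive at the second. However, facial mesenchyme already expresses a little Scx at E11.5, as fresh-frozen sections show. You would be paying to compare two stages that both follow onset. Extra probe won't protect you, since doubling it brings out ribs and limb without revealing anything in the jaw.

Date the expression on sections first. Freeze unfixed E10.5, E11.5 and E12.5 embryos in OCT, and cryosection the region you intend to dissect. Perform HCR on the slides and image them uncleared by confocal. Accept faint signal when it falls within that region and is stronger than a no-probe slide imaged identically.

The true starting age remains undetermined, so go younger if E10.5 is positive. Describe your baseline as having no Scx detectable on fresh-frozen sections. Then book sequencing for the last section-negative stage and the first section-positive one.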